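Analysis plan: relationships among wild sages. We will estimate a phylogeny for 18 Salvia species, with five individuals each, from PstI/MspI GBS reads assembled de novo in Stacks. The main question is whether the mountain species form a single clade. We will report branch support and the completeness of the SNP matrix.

Resolving the deeper branches requires loci shared between species. In some multi-species plant data, cstacks misses most shared tags without warning. If that happened here, we could mistake a sparse matrix for biological divergence.

We will therefore label each individual's ustacks consensus sequences, combine them in an artificial FASTQ file, and rerun ustacks with -m 1, initially using -M 2 -N 4. Tags found in at least half the individuals will enter an all-against-all blastn search. Each group at 98% identity or above will contribute one reference tag, since leaving near-duplicates conceals SNPs. Read alignment and SNP calling will follow.

To learn whether sages are affected, we will also run both merging methods on a subset covering the deepest libraries and most distant species, holding mismatch and presence thresholds equal. A large ustacks surplus, with nearly all cstacks tags retained, will prompt screening of that surplus for repeats and excess heterozygosity. The tree will be inferred from SNPs on the screened, collapsed ustacks reference.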